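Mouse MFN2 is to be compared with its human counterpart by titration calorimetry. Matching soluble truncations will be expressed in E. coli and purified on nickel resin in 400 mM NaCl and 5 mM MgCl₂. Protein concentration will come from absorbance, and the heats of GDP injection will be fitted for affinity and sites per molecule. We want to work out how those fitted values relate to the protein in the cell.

The telling detail is magnesium at moderate salt, in which human MFN2 stays mostly dimeric and retains bacterial nucleotide. Binding heat comes from vacant sites. With total protein P and occupied fraction f, only P(1 − f) responds, so apparent stoichiometry is at best about 1 − f.

Purification must therefore drive f toward zero. Exclude magnesium, which generally stabilizes bound nucleotide, and use 1 M NaCl through lysis and Ni-NTA, then 800 mM during dialysis. Reserve 5 mM MgCl₂ and 150 mM KCl for gel filtration. Support comes only from human protein, so first measure mouse carryover by HPLC, then check stability after stripping.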